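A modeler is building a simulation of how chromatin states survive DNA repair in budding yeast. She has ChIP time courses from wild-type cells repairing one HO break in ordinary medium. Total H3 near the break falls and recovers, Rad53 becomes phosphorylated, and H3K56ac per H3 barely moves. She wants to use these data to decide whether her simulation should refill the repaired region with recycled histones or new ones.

Let A be the acetylated fraction of local H3. Approximately, dA/dt = d(1 − A) − kA, where d describes marked histone arrival and k describes removal. A therefore approaches d/(d + k), which stays small whenever removal dominates. Sirtuins appear to create this condition despite checkpoint activation, so flatness cannot establish recycling.

To lower k, repeat with and without 25 mM nicotinamide, added before reassembly. Measure H3K56ac/H3 frequently around repair, because the signal still fades. A treated pulse absent from an uncut locus supports new histones. Since k remains unmeasured, their exact share stays unknown.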